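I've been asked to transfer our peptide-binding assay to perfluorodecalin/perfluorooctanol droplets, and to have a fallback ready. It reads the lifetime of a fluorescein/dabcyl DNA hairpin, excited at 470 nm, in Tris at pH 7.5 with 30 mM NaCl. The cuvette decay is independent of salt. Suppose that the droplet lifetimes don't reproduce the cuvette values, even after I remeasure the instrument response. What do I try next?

I'd be tempted to cross off anything already cleared in the cuvette. But those tests contained no liquid–liquid boundary, and they can't clear a variable that matters only when one is present. Crossing off salt could leave me rebuilding good optics, or misreading a shift in either direction as binding.

In this carrier, low salt does distort hairpin decays, probably via the interface, and raising it restores the cuvette behaviour. So my fallback should really be my first run: 150 mM NaCl in every aqueous inlet. I'll compare droplets with cuvette, with and without peptide, and go higher in both if necessary. I must also confirm that the peptide still binds. If it needs low salt, I'll try a better-passivating surfactant and validate again.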